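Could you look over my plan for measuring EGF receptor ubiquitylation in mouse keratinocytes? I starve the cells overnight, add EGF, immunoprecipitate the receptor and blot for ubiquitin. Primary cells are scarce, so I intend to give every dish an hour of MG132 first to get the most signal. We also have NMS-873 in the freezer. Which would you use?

Leave both out of your first experiment. Blocking either the proteasome or p97 in advance can suppress a sudden wave of ubiquitylation, probably because ubiquitin is caught in existing conjugates before the ligand arrives. You may lose more signal than you preserve.

Collect cells at 0, 2, 5, 15 and 30 minutes after EGF, lyse them in hot SDS, and dilute for immunoprecipitation. Divide each ubiquitin signal by the receptor recovered, then express that ratio relative to unstimulated vehicle.

If the peak is too faint, compare vehicle, an hour of pretreatment, and drug added together with EGF, giving each its own no-EGF dish. Simultaneous addition is logical but untested, so keep it only if it outperforms vehicle. Probe free ubiquitin and a second EGF-induced substrate as well, because a fall in both would suggest a general shortage.

My concern comes from UV-responsive proteins in human cells, and findings vary between laboratories. This small comparison will tell you whether it applies to keratinocytes.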